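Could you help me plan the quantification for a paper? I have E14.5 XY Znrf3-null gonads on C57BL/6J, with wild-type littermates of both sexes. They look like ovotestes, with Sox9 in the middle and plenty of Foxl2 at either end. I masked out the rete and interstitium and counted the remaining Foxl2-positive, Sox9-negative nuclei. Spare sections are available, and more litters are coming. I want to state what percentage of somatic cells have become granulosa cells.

Foxl2-positive nuclei in these gonads come from more than one source. Some belong to granulosa cells, but supporting-like cells (SLCs) also expand greatly and turn on ovarian genes, while uncommitted precursors linger. SLCs express Pax8 and normally sit near the rete. In this mutant they appear to reach the poles, so your masked count probably still runs high.

1. Stain spare sections for Foxl2, Sox9 and Pax8, with Nr5a1 to outline gonadal somatic tissue.
2. Confirm Pax8 staining in mesonephric tubules, but set its threshold from negative-control background. This matters greatly, because the SLCs richest in Foxl2 have the least Pax8.
3. Score each pole, the centre and the mesonephric border separately.
4. Record Foxl2 cells lacking both Sox9 and Pax8 as candidate granulosa cells, Foxl2/Pax8 cells as possible SLCs, and Foxl2/Sox9 cells without Pax8 as mixed.
5. Calculate 100 × candidates / gonadal somatic cells, then repeat with all Foxl2-positive, Sox9-negative cells. The gap indicates ambiguity and gives no strict bounds, since Pax8 occurs outside SLCs and faint SLCs or precursors can pass as candidates.
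6. Stain neighbouring sections for Sox9/Fst, because SOX9 and FOXL2 proteins seldom coexist even in cells of mixed identity. Your wild-type XY littermates should have almost no mixed cells.

This panel is unvalidated, and no known marker separates these types cleanly, so label the percentage provisional. For a firm figure, run single-cell RNA sequencing on individual gonads from the coming litters. Cluster them with stage-matched XX and XY littermates, and count granulosa cells, SLCs and precursors separately.

To assess differentiation, rank genes by ROC area for distinguishing wild-type granulosa cells from other XX cells. Add them sequentially to a generalised linear model, retaining those that improve cross-validated discrimination until it plateaus, at roughly 25–50 genes. Repeat for Sertoli cells among XY cells. Plot both scores for every supporting cell, coloured by cluster, because SLCs can score highly as granulosa too.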